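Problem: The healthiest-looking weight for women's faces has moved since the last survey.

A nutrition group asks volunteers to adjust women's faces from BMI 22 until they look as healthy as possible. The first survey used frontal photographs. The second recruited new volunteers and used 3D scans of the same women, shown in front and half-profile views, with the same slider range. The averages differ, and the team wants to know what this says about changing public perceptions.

Suspect the display first. When young men's faces are adjusted for attractiveness, two-view 3D yields settings roughly one and a half BMI units above frontal photographs, while changing raters or prototype faces does little. Keeping the same women and slider therefore does not make your surveys comparable. The evidence is narrow, however, so measure the offset afresh for women's faces and health judgments.

1. Compare each survey with earlier data in its own format, even from different volunteers. Do not simply apply the 1.4-unit correction used for men.

2. Check that fat and muscle have separate transforms, because BMI conflates them. For each, rank faces while controlling for age, height and the other component, then average about ten from either end. Calculate new shape = original + (desired BMI change / BMI gap between prototypes) × (high prototype − low prototype), in fifteen steps across ±4 units.

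3. Run the decisive check by having one group adjust both formats in randomized blocks. Take each person's 3D mean minus their photograph mean and average the results. If this offset resembles the gap between surveys, the display could explain the whole change. A front-only 3D block helps separate the extra view from the rendering.

4. Test each format against 22 before pooling. Otherwise, one format may drive an apparently general belief that thinner looks healthier.

5. Examine questions about perception, such as effects of survey year or instructions, within a format. Where both formats are available, test the interaction too, since contrasts can agree while absolute settings differ.

6. If a mean lies near the slider's middle, rule out indifference. Inspect single trials, confirm that people can see the transform, or move the range and check that the chosen BMI stays put.

Report the format beside every estimate. Why formats differ is unresolved, and neither is known to match judgments of real people better.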